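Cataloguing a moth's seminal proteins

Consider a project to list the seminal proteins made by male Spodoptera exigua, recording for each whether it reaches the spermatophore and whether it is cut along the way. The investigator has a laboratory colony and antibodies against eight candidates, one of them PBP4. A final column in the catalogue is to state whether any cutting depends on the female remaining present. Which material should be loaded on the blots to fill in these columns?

The customary source is a spermatophore dissected from a mated female. Because it takes shape in contact with her tissues and fluids, its proteins and enzyme activities are hard to assign to one sex. In S. exigua there is an alternative, as the male will finish the structure externally after losing his mate.

Allow five minutes of copulation, counted from coupling, and then gently take the female away. Leave the male alive and under observation, and gather the spermatophore when he has completed it. Blot it beside accessory glands from virgin males. The gland lane shows what he makes and its form before transfer, while the spermatophore lane shows what is packaged and what has been cut.

Both lanes are needed, because finishing outside the female does not guarantee intact proteins. PBP4 is cleaved under these conditions, and a protease from the male is the probable agent. That finding concerns PBP4 alone, so read each candidate separately. Wherever fragments appear only in the spermatophore lane, enter that protein's processing as not requiring the female to remain.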